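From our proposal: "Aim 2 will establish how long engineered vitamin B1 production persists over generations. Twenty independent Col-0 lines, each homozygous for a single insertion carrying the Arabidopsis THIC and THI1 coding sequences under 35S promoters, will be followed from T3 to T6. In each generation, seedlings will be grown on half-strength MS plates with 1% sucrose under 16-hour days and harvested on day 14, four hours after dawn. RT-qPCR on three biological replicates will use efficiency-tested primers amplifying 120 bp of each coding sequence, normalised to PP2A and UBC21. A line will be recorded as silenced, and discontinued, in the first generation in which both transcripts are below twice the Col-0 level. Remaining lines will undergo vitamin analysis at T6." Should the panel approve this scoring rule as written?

I see little wrong with the sampling. Both genes vary with light and time of day, but a fixed age and harvest time control that. The reference genes are conventional, and homozygous single insertions remove segregation as a cause of apparent loss.

What do the primers count, though? Both coding sequences come from Arabidopsis, so each amplicon reports native and transgenic RNA together. Twice Col-0 therefore requires the transgene to supply at least as much as the native gene normally does. That would be easy against a weakly expressed gene, but THIC and especially THI1 are strongly expressed in green tissue. THI1 protein gives up its own sulfur in a single turnover and must continually be replaced. I cannot assume that 35S will double those pools.

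Feedback adds to the difficulty. Native THIC has a riboswitch in its 3′ untranslated region that lowers its transcript when thiamine diphosphate rises. A working transgene could thus depress the native contribution and pull the total towards the cutoff.

Does requiring both transcripts to be low rescue the rule? It protects lines with strong THIC expression, but if THI1 never reaches twofold, the decision rests on THIC alone. It also retains lines that lose just one transgene, although that might end the extra production. And with no required starting level, a stable, modest expresser could be called silenced at T3. I don't know how often that would happen, but those lines would be discarded before any vitamin measurement could expose the mistake.

I am confident that the panel should not approve the rule as written. I would require transgene-specific assays, using a construct-derived untranslated region, with each gene scored against that line's own T3 level. I would also keep all twenty lines through T6 and measure vitamin B1 in every generation, since its persistence is the stated aim.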